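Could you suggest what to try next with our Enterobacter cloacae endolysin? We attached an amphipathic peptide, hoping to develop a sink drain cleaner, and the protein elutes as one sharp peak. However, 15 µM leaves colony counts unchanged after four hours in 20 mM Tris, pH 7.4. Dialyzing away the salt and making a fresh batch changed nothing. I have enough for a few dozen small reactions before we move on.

Spend that protein on varying the assay solution. Both batches met the same Tris at the same pH, which can mask several logs of killing even after desalting. Another buffer at pH 7.4, or slightly more alkaline Tris, may expose it. Support for this comes from very few enzymes, so I can't predict the winner.

Start with eight tubes of washed cells at around a million CFU/mL. Use 20 mM HEPES and 20 mM Tris, each at pH 7.4 and 8.0 as measured at 37°C, and pair every enzyme tube with an equal-volume dialysis-buffer control.

Hold them at 37°C, withdrawing samples to neutralize and plate at 0, 1, 3, 6 and 12 hours. Your four-hour endpoint could miss slow killing. Work out log10(control CFU/treated CFU) within each pair, discarding pairs whose control dies.

Should a condition reach one log, repeat it with three independent cultures and call the enzyme conditionally active if it holds. Then test drain conditions separately, because salts, grime and cold may abolish the effect. If all four stay negative, move on and report what you tested.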